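Can a structure survive the loss of its trademark? Peptide chemists identify β-sheets by an X-ray peak at 4.8 Å, yet some sheets give none, possibly because they pack at a slant. Infrared spectra still reveal them. A test tied to one arrangement says little about others, which is worth remembering for your project.

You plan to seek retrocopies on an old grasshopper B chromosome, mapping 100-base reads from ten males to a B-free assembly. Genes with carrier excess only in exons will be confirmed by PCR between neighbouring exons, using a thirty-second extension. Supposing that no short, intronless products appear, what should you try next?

Your screen also accepts just one kind of evidence, so anything sufficiently altered counts as absent. The physics differs, but mapped intronic reads are your 4.8 Å peak. Introns too divergent to align would make whole genes look processed, and you could spend months optimising PCR for nonexistent junctions. This is known from a few fish examples, so in grasshoppers it remains a suspicion.

Since exon-only excess cannot establish retrotransposition, try long reads from carriers and noncarriers next. With genomic alignment, complete copies should show excess through introns crowded with variants. True retrocopies can escape that alignment, so realign candidate, clipped and unmapped reads separately with splice-aware GMAP. Return to PCR only for exon joins that those reads contain.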